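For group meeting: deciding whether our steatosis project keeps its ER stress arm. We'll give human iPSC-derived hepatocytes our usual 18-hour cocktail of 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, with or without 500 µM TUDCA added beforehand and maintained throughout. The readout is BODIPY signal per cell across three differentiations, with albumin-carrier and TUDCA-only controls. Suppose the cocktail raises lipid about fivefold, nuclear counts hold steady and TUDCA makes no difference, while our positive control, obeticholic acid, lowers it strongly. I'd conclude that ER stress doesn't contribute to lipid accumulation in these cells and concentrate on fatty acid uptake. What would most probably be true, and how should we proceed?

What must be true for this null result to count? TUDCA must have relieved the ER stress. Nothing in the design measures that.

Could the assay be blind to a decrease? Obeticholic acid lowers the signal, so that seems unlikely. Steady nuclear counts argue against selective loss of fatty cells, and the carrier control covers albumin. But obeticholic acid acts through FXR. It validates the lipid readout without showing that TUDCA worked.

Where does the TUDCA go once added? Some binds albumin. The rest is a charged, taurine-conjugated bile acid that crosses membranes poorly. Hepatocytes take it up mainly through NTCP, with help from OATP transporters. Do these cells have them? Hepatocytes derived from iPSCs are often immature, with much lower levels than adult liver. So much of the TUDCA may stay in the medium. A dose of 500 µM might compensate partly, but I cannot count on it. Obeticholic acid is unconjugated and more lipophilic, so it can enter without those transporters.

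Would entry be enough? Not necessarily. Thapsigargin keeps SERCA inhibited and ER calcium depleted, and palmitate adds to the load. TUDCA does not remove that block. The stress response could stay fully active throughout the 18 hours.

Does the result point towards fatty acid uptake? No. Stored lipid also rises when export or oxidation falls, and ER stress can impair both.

Could the palmitate itself be hiding a rescue? It adds stress and also supplies fat that cells can store without thapsigargin. Both would make a chaperone look weaker, and adding markers at the same load would not bring the effect back.

How much is too much? Reasoning cannot supply that number, which had to be measured experimentally. TUDCA at 500 µM lowers lipid with 0 or 50 µM palmitate, does little at 100 and essentially nothing at 200. So it can act in such hepatocytes, and I suspect the load before the transporters. The evidence is narrow, so find the limit in your own line.

Keep the arm and run those four palmitate levels, with 0 and 50 as the main comparisons. Keep 25 µM oleate throughout, because thapsigargin alone gives little lipid to rescue. At each level, compare fatty acids alone, with TUDCA, with 1 µM thapsigargin, and with both, adding TUDCA first. Sample CHOP and spliced XBP1 at about four hours, before they fade.

How should rescue be scored? Subtract the fatty-acid-only signal from the signal with thapsigargin, and express the fall with TUDCA as a fraction of that gap. Choose the lowest load with a clear gap, and test rescue there across your three differentiations before deciding anything.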